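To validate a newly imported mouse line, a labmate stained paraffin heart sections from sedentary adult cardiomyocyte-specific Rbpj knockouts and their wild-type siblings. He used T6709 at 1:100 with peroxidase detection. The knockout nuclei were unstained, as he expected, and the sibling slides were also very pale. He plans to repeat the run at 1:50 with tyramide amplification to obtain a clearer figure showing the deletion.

He should change the clone before adjusting detection. T6709 behaves in sections like an indicator of Notch activation, so a healthy adult heart can be almost unstained while containing plenty of RBPJ. Boosting the signal is unlikely to separate the genotypes, and the empty knockout nuclei do not yet demonstrate deletion.

The repeat needs an antibody to total RBPJ, such as rabbit monoclonal D10A4. After pH 9 heat retrieval and a 5% BSA block, he should apply it overnight at 4°C, beginning at 1:300 and moving toward 1:2,000 if he amplifies. Secondaries go on for one hour at room temperature. With fluorescence, mouse anti-α-actinin, wheat germ agglutinin and DAPI will help him assign nuclei.

A convincing figure will show positive sibling myocytes, and negative knockout myocytes beside positive non-myocytes. Loss equals 1 − (knockout positive fraction ÷ sibling positive fraction), counting myocyte nuclei only. Findings elsewhere are inconsistent, so he should test this explanation by comparing both antibodies on consecutive sibling sections.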